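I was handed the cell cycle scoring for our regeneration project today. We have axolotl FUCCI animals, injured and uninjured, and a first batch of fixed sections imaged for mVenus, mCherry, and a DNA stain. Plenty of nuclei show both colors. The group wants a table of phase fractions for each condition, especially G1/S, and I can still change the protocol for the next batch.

A nucleus shows both colors whenever the Cdt1 and Geminin probes coexist. That happens at G1/S, and again from G2/M through mitosis because the Cdt1 probe comes back before division. So in the existing sections I can recognize mitoses by chromatin, but I must call the other double-positives "G1/S or G2/M."

What distinguishes them? Only the late group has copied its DNA. A quick EdU pulse won't reveal that, since those cells stopped replicating hours ago. I need labeling that runs up to fixation and reaches back past G2 plus M, about 9 hours in spinal cord, without carrying labeled daughters into G1/S.

Then unlabeled double-positives are G1/S and labeled ones are G2/M. My G1/S column will be the double-positive fraction times its unlabeled share, measured separately for each condition.

I expect label in mitoses and most mCherry-only nuclei. If mitoses lack it, I'll go longer. If many mVenus-only nuclei have it, I'll go shorter.

Other labs' results are mixed, so I should watch our own live cells complete a cycle too.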